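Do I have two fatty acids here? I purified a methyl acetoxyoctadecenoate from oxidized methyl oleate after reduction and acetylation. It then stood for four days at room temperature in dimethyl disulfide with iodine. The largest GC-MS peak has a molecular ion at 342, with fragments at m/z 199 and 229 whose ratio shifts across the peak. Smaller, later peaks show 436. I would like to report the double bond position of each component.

Reporting two fatty acids would count isomers made in your vial as components of the sample. A single allylic acetate gives this pattern. It mainly loses acetate and gains one methylthio group at either end of the allylic unit, keeping a double bond. Hence you see 342, which is 12 below your ester, where simple addition would give 448. The 436 peaks are tris(methylthio) products, which stay minor even after four days.

Subtract 86 from each fragment to obtain the flanking groups. You get 113 for the alkyl side and 143 for the ester side, placing the unit at carbons 8 to 10. Label the peak as a mixture of two thioethers.

Now hydrogenate some untreated ester over Adams' catalyst, before any hydrolysis, and read its alpha-cleavage ions. Oxygen at carbon 8 means a 9,10 double bond, whereas oxygen at carbon 10 means 8,9. Finding both would be real evidence for two precursors.

The unacetylated alcohol would mainly form the normal bis(methylthio) adduct, but acetonitrile/HCl hydrolysis destroys that and brings you back to thioethers.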